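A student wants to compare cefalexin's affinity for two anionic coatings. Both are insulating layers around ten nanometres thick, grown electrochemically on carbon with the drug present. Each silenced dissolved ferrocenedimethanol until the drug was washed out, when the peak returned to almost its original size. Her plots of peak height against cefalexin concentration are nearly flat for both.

Concluding that both bind weakly would confuse detection with affinity. Model the current roughly as I₀ = k/(R + F), where k is constant, R represents bare-electrode limitations and F represents the extracted film's hindrance. If binding increases F by a fraction q, then S = (I₀ − I)/I₀ = qF/(R + F + qF). Nearly complete recovery means F is negligible, so S approaches zero despite binding. She should try ferricyanide, which anionic films tend to keep hindering. Evidence across polymers is sparse, so she must confirm that S exceeds non-imprinted controls before comparing binding curves.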